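Dear colleague,

Binding often relies on structure around the obvious site, so simplified molecules can underperform.

Consider a seemingly shapeless protein fragment that grips its partner at two points. Unfold it during purification and the weaker grip can largely fail, possibly because local structure never returns, while the stronger grip hides the damage.

Likewise, a peptide displayed to T cells can stimulate them less when cut back to two residues before its binding core. The missing residues possibly steady it on the molecule that displays it. Both preparations keep their recognised sites but may have lost the support.

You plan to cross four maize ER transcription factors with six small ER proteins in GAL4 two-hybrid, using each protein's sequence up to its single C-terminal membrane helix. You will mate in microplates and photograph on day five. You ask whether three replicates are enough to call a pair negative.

No number would be enough, because every replicate omits the same possible support. Your anchors may touch the partner or orient the proteins, so the grid could be reproducibly blank despite real binding.

Although the reporters are nuclear, tail-anchored ER proteins can interact selectively with their anchors on, and lose the signal without them. Build your primary grid from full-length proteins with N-terminal GAL4 domains, in both orientations. Run your truncations alongside, and add empty vectors and an unrelated tail-anchored ER protein. Then do your three replicates, and record remaining blanks as "not detected" until you have tried split-ubiquitin or a test in plants.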